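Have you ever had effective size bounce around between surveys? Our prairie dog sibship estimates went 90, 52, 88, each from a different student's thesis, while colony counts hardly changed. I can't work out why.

I haven't run surveys myself, but this is common with sibship estimates. With three students and steady counts, I'd suspect a difference in methods first. Check the confidence intervals, though, because if they overlap broadly, 52 may just be noise.

Otherwise, these are the likely causes, in order:

1. The sampling differed. Trapping many pups from a few coteries loads the sample with siblings and lowers Ne. Compare ages and trap maps, then subsample to matching coverage.

2. The filtering or settings differed. Removing relatives normally raises Ne, while allowing polygamy usually gives a lower estimate than assuming monogamy. Compare the actual input files, including priors and error rates. If nearly every animal was typed, removing kin well beyond one territory may instead lower Ne, perhaps by discarding neighbouring breeders, so retest any such filter at coterie scale.

3. The markers differed. Fewer loci or miscoded missing data can create false siblings. Use the shared loci and check whether poor samples cluster into families.

4. The middle survey caught a poor breeding year. A single cohort estimates that year's effective breeders, which can drop while adult counts hold. Look for fewer weaned litters or a drought.

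The quickest test is to rerun all three datasets identically, using juveniles only, both sexes polygamous and relatives retained. If the dip disappears, it was methodological. If it survives matched sampling and the litter records agree, it is probably real. Without the raw genotypes, report the estimates separately and avoid reading them as a trend.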